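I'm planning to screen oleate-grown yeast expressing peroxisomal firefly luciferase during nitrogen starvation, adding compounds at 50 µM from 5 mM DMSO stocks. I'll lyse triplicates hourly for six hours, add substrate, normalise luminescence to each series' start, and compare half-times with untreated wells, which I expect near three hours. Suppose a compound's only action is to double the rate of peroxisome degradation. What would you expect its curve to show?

If this screen gave a wrong answer despite normal untreated curves, the likeliest hidden step would be the light reaction, because compounds carried into the lysate can inhibit or stabilize firefly luciferase. That matters for unknown hits, but this compound is stipulated to act only on peroxisome degradation. Constant inhibition would also cancel on normalisation.

Another difference from untreated wells is the 1% DMSO. It would have to alter turnover substantially to disguise a twofold effect, which is unlikely at a level yeast tolerate well, and matching the solvent in control wells removes the question.

Finally, luminescence could fall for reasons other than peroxisome degradation, diluting the effect. That loss would need to rival pexophagy, whereas luciferase enclosed in peroxisomes is sheltered from cytosolic proteolysis and should mainly disappear when the organelles reach the vacuole.

The curve should therefore start at 100% and fall about twice as fast, reaching half at roughly 1.5 hours instead of three. With approximately exponential decay, about 25% would remain at three hours and 6% at six, against 50% and 25% untreated. An initial lag would make the shift somewhat less than twofold, but hourly sampling should resolve it clearly.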